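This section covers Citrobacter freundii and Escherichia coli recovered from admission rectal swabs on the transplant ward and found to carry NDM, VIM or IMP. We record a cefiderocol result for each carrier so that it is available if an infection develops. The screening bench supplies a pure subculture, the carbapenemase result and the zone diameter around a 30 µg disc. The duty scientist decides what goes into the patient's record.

The usual practice is to retest only zones in the area of technical uncertainty (ATU). In metallo-β-lactamase-producing Enterobacterales, however, smaller zones can also be falsely resistant, which could deny a patient a useful drug.

1. Accept only susceptible zones outside the ATU, because false susceptibility appears uncommon, although evidence is limited.
2. Record every other result as pending, however small the zone, because diameter cannot reliably identify true resistance.
3. Run microdilution on all pending isolates in iron-depleted, cation-adjusted Mueller-Hinton broth, because iron affects cefiderocol uptake.
4. Inoculate at 5 × 10⁵ CFU/mL and incubate in air at 35 ± 1°C for 18 ± 2 hours, since the breakpoints assume standard conditions.
5. Take the first well with a button under 1 mm or faint haze as the endpoint, because trailing growth inflates readings. Record ≤2 mg/L as susceptible and anything higher as resistant, subject to current tables.
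6. Keep paired results by species and refer some disagreements to the reference laboratory, because experience comes mostly from Klebsiella and broth tests also make errors.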